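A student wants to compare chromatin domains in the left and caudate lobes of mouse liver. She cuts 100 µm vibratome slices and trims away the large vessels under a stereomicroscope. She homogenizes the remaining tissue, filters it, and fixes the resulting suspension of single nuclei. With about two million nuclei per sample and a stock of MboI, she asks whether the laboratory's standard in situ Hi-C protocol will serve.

We can derive the answer by working backward from a read pair. An informative pair comes from a ligation junction. A junction requires two cut ends, and each cut requires MboI to reach its site. The yield therefore depends on the state of the sample when the enzyme is added.

In an intact fixed section, buried nuclei are surrounded by crosslinked tissue. Digestion in liver becomes poor beyond roughly 10 µm, possibly because diffusion is hindered, although that explanation is untested. Experiments that keep cells in position consequently need sections about one nucleus thick.

Here, the enzyme meets a suspension of single nuclei. Each is surrounded by buffer, and the thickness of the slice it came from no longer enters the argument.

She should therefore keep her 100 µm slices and follow the standard protocol. She permeabilizes the nuclei, digests with MboI, fills in with biotin and ligates. The routine gel should show shorter DNA after cutting and long DNA after joining, after which she can prepare libraries and compare the lobes.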